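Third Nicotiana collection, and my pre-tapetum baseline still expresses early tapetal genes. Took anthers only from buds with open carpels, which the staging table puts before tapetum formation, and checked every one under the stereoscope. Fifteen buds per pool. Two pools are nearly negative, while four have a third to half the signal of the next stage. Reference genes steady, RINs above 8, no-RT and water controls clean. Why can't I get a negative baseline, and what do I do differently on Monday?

Most likely some of your buds are already forming a tapetum, despite the staging table. Tobacco carpels close slowly, and the inner tapetum can appear about two days before the tips fuse under short days, though timing can shift with species, cultivar and growing conditions. A few older buds per pool could explain four positive pools and two nearly negative ones. The other possibility is that your markers switch on in tapetal precursors, as several early ones do, though that alone should give more even signal.

On Monday, stage by the anthers themselves:

- Take 20 to 30 buds spanning your current range and smaller, and measure anther and pistil length in each. Favour carpels barely starting to arch, since nearly meeting tips usually mean a tapetum is present.
- Fix one anther per bud for sectioning or clearing, and freeze the other four immediately, one tube per bud.
- Pool only buds with neither inner nor outer tapetum, using resin sections if clearing is ambiguous. The inner forms first, on the connective side, so counting outer wall layers would miss it.
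- Set a length cutoff safely below the first appearance of the inner tapetum, so later collections need only a measurement. It can be present when pistils are only about 0.6 mm long, but confirm this in your plants.

Before pooling everything, run your markers on two or three narrow size classes using a low-input RNA kit. If signal disappears in the smaller classes, staging was the problem. If it persists in anthers confirmed to lack a tapetum, it is probably real precursor expression, so go younger or accept a low baseline and verify it with a later marker such as TA29.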